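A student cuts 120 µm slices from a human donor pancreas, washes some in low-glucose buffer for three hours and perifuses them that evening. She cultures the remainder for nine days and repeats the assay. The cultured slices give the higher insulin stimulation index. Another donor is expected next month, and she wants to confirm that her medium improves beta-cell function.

**1. Does her result show improvement?**

It does not. Slicing temporarily weakens the glucose response, and three hours in buffer is unlikely to reverse this. Recovery alone could explain the rise, even if function declined later in culture.

**2. How should she measure the next donor's baseline?**

She should first allow about 24 hours of recovery with a good oxygen supply. Up to three slices go into each coated, gas-permeable 35 mm dish at 30 °C, with 1 mL of medium containing protease inhibitors, renewed every 8–12 hours. After her usual washes, she runs 3 mM glucose, 16.7 mM glucose, low glucose and 30 mM KCl. She divides each fraction's insulin by the basal average and compares the curve's area with that donor's day-nine area.

**3. Can she adjust her existing baseline instead?**

No correction factor exists. Evidence for the recovery effect is sparse, and the best delay is unsettled. She can gauge the effect in her own hands by assigning alternate slices to same-day and next-day runs.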